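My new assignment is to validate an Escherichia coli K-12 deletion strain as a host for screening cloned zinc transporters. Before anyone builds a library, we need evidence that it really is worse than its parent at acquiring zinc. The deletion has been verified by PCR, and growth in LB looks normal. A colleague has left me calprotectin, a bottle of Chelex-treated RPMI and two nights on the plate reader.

Most people would begin with as little zinc and manganese as possible. But calprotectin takes both, and a parent starved of manganese can look as sick as the deletion strain. I might discard a perfectly good host. The decisive titration therefore gets excess manganese, 25 µM final, and no zinc supplement.

The arithmetic works for 0–400 µg/mL protein. Micromolar manganese capacity is the dose divided by 24, so it peaks near 17.

Besides MnCl₂, my RPMI needs 10 µM FeSO₄, 1 mM MgSO₄ and 0.1 mM CaCl₂. I'll combine it 4:1 with calprotectin in buffer (20 mM Tris, pH 7.5, with 100 mM NaCl, 3 mM CaCl₂ and 10 mM β-mercaptoethanol), allowing for that dilution when adding manganese. The resulting 0.7 mM or so of calcium strengthens metal binding. Cells get a 1:20 dilution from overnight culture into plain treated RPMI, an hour there, and a 1:50 dilution into wells.

Alongside, I'll titrate with 25 µM zinc only, with both metals, and with neither. I want to see a deficit in the manganese-only wells that zinc repairs. Zinc rescue without that deficit would prove little, because excess zinc also stops calprotectin from holding manganese.

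I'll read the curves themselves before scaling each 10–12 hour value to its matching strain and medium without protein. If a fit fails to converge, it gets no IC50. Only failure to grow in protein-free manganese medium would justify a minimal zinc addition. Then I'll cross-check in LB with the chelator TPEN at 10–25 µM, including zinc rescue and complementation.

The evidence is slim, labs disagree, and the lowest useful manganese level is unknown. Night one is therefore for testing manganese tolerance, doses and timing. Any question about manganese transport or the protein's total potency will need a different setup.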